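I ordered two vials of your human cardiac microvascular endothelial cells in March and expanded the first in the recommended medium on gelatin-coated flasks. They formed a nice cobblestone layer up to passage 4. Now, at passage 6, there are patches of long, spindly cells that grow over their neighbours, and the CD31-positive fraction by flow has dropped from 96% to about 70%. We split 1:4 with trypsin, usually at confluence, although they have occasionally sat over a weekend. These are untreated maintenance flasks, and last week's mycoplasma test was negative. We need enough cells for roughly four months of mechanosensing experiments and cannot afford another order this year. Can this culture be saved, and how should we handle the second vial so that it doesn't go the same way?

The culture may be salvageable, but base your main experiments on the second vial. The likeliest cause is endothelial-to-mesenchymal transition, encouraged by repeated passage and overconfluence. Overgrowth by a few fibroblasts or pericytes is also possible. Cells co-staining for VE-cadherin and alpha smooth muscle actin would favour transition.

Either way, sort now with CD31 beads or FACS and replate densely. Keep the cells for pilot work if they remain above 90 to 95% positive, with continuous junctions, after two passages. If the spindly patches return, retire them.

Thaw the second vial into fresh complete medium at about 5,000 to 10,000 cells per cm². Feed every two days and split 1:2 or 1:3 at 80 to 90% confluence, trypsinising briefly. Split on Friday if they would otherwise fill the flask over the weekend. If drift appears early, try fibronectin coating and the TGF-beta receptor inhibitor SB431542 at 5 to 10 µM in one flask, withdrawing it several days before experiments because it can alter flow responses.

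Most importantly, bank within two or three passages, aiming for 10 to 12 vials of 500,000 cells in liquid nitrogen, and test-thaw one. A fresh vial every two weeks will then cover four months. Use the cells by passage 5, checking CD31 on each batch.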